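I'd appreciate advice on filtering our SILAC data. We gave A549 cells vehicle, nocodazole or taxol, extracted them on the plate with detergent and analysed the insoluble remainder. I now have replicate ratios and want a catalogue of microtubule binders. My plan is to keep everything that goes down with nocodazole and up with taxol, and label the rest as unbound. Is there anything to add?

The most important change is to drop the label "unbound". You measured everything insoluble, nuclei included, so each ratio reflects net movement among all those structures. Dynein certainly binds microtubules, yet nocodazole increases it in such residues while tubulin declines. Dynactin, BICD2 and LIS1 accompany it, probably onto the nuclear envelope, where detergent fails to remove them.

Compute normalised log2(drug/vehicle) values and check that tubulin and EML4 or MAP4 are negative with nocodazole. Sort from most depleted, test sliding windows of ten for enrichment of microtubule annotations, and stop where ten successive windows show none. Don't demand a taxol increase, because that drug displaces MAP4 and EB3.

Then inspect the opposite end of the ranking for complexes rising together, and mark these as possibly relocated. Stain candidates in control and nocodazole-treated cells, with and without extraction, looking first around the nucleus. This matters because the partners' destination is partly inferred, and the response may depend on cell type and cycle stage. Leave unchanged proteins unresolved, since weak binders can wash off.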